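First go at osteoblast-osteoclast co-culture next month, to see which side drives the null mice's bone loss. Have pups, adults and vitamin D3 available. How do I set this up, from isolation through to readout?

Run all four pairings of wild-type and null osteoblasts and marrow.

1. Digest calvariae from genotyped pups, two to four days old, in collagenase and dispase five times. Discard the first digest and expand the rest.
2. Seed 10,000 osteoblasts per 96-well plate well in alpha-MEM with 10% serum.
3. Next day, add 200,000 nonadherent adult marrow cells with 10 nM 1,25-dihydroxyvitamin D3 and 1 µM PGE2. Check your D3, since plain cholecalciferol won't work.
4. Change half the medium every two days, gently, as the layer peels.
5. Around day seven, count TRAP-positive cells with at least three nuclei, using three independent preparations.

If the excess follows null osteoblasts, measure RANKL and OPG. If it follows null marrow, repeat with M-CSF and RANKL alone. Even then, precursors may carry over effects of the null environment, so delete the gene in normal macrophages after isolation before calling the effect intrinsic.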